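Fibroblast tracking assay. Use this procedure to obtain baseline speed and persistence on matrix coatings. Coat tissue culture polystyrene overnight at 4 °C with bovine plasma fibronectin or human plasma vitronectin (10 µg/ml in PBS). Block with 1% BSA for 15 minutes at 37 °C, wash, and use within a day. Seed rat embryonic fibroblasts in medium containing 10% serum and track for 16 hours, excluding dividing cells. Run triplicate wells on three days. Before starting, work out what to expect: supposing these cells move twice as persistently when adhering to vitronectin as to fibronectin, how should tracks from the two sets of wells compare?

I first need to know what the cells will actually be gripping. Medium with 10% serum supplies both vitronectin and fibronectin, and on bare tissue culture plastic, serum vitronectin would be a major adhesive ligand. Could that make the two sets of wells alike? It would have to cover or replace much of the original coating. An overnight incubation at 10 µg/ml should already leave a substantial, tightly adsorbed layer, with BSA occupying most gaps and abundant serum albumin competing for the rest. Some addition and exchange will occur, but I expect the intended protein to remain the dominant ligand.

I also wonder about the fibronectin that fibroblasts secrete and rearrange over 16 hours. That could make the vitronectin wells more fibronectin-like late in the recording. However, cells sparse enough to track individually build little matrix in that time, and their leading edges keep reaching fresh coating. This might trim the contrast, but it is unlikely to erase it. Comparing equal early and late windows in the same movies would reveal any drift.

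On the stated supposition, I expect clearly straighter tracks in the vitronectin wells, with roughly twice the persistence seen on fibronectin, perhaps a little less. If the twofold difference refers to persistence time, the ratio of net displacement to path length will differ by less, approaching about 1.4-fold for long tracks. Nothing about speed follows from the supposition. I would run the procedure as written.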